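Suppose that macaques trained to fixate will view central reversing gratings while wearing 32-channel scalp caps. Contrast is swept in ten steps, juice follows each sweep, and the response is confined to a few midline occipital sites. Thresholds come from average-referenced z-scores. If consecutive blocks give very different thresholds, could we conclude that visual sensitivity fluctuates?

The measurement sets a focal source against the mean of an entire array. This preserves amplitude, but also preserves noise common to the source's surroundings and admits noise from far away. Any threshold defined by signal relative to noise inherits both.

Here occipital background and licking artifacts could move the step at which significance is lost. A stable animal would then appear changeable.

In humans with a response concentrated at Oz, referencing to Oz and its four neighbors can cancel proportionally more noise than signal, improving z-scores and contrast threshold reliability. A macaque's head differs, so the benefit is only a suspicion. To test it, repair bad channels, subtract the mean of the peak electrode and four surrounding sites, and recompute the same blocks. If the reference was responsible, z-scores should rise and thresholds should agree more closely, even as amplitudes shrink.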